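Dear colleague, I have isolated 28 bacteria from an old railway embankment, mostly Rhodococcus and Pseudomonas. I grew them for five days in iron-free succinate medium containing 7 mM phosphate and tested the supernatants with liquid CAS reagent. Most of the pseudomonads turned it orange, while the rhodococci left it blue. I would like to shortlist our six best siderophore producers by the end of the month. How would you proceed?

Siderophore output depends on the carbon source, so your blue tubes may conceal excellent producers. Switching entirely to glucose could hide others.

Set up all 28 on succinate and on 20 mM glucose side by side, with benzoate as a third option if practical. Try 70 mM phosphate too, as your lower level may more than halve production. To control its interference, dilute supernatant and blank alike fivefold with water, and prepare standards in equally diluted medium. Then choose your six by the highest dilution-corrected titer each achieves in any condition.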